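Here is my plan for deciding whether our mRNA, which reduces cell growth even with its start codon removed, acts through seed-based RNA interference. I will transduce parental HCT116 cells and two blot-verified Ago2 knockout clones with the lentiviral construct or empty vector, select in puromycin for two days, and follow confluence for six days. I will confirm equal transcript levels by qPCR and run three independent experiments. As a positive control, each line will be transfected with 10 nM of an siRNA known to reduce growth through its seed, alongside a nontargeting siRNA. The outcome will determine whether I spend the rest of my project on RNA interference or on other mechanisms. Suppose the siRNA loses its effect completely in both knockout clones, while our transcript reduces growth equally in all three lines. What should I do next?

That outcome would be good evidence that your transcript can reduce growth without Ago2. Two verified clones make a clonal accident unlikely, qPCR excludes higher expression compensating for a weaker effect, and the empty vector accounts for transduction and puromycin. The loss of the siRNA effect shows that the knockouts matter functionally as well.

Does independence from Ago2 mean independence from seed-based interference? Ago2 is the main slicing Argonaute, but seed-based repression needs no slicing. Ago1, Ago3 and Ago4 can also carry guides and recruit the TNRC6 proteins that silence targets, and your clones retain those genes. Your positive control appears to answer this objection, because the remaining Argonautes failed to support its effect. That inference holds, however, only if the siRNA and any guides from your transcript depend on the same Argonautes.

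They need not. The siRNA arrives once as a perfectly paired duplex, which Ago2 activates efficiently by cutting the passenger strand, while the other Argonautes remove that strand more slowly. Guides from your transcript would be produced continuously, perhaps from imperfect hairpins or degradation fragments, and might have no such preference. Although findings on such a split are mixed across labs, removing Ago2 could therefore disable the control while leaving enough of your guides in Ago1 and Ago3 to slow growth. You would see exactly the result you describe and abandon the correct mechanism. A wholly undiminished effect does make me lean away from RNA interference, but not far enough to stake the rest of your project on it.

I would do one more experiment before choosing. Repeat the growth comparison in cells expressing the TNRC6-derived T6B peptide, which blocks TNRC6 recruitment by all four Argonautes. Confirm the block with a reporter for an endogenous microRNA, and compare against empty vector in the same T6B background, since the block may itself alter growth. If your transcript's effect weakens substantially, stay with RNA interference. If it persists while the reporter is fully released, turn to other mechanisms.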